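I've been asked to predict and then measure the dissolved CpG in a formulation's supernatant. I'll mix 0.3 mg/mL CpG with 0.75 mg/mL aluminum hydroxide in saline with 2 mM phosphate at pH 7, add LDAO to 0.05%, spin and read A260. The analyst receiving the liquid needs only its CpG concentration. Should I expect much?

This resembles a depletion assay, where two kinds of loss can be booked as one. Gentamicin, for instance, can precipitate Congo red dye and so imitate its binding to bacteria. Similarly, 0.05% LDAO can remove free CpG from clear, neutral saline, apparently by precipitation, with or without aluminum. Reports vary, so anyone claiming adsorption, particularly to a negative adjuvant, should check.

But that error requires assigning a fate to the missing CpG, and I'm reporting only what remains. This positively charged adjuvant should capture nearly everything, and precipitation could only lower the remainder. I expect very little. I'll read the supernatant against its matched blank as usual and pass on the concentration.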